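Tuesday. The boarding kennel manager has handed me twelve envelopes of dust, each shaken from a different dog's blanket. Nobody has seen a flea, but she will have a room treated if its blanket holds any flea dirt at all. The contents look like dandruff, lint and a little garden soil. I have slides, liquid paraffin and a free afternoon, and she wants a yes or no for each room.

At most I expect a speck or two per envelope, and that is where a slide is weakest. With dog brushings, microscopy can miss getting on for half of the detectable positives. I could easily pass over a fragment in all this lint, whereas its blood should bleed into a visible ring on damp paper.

So I must divide each sample before any oil touches it. I'll pick out hair and scabs, sprinkle half on white blotting paper, add three drops of water and set a timer for ten minutes. Once it has dried, I'll tap the back and look for reddish halos. The remainder goes into paraffin, and I'll search the entire coverslip at ×40 for dark red, curled or round particles.

A room gets a yes if either half shows anything characteristic, since the only speck could land in either pile.

I'm borrowing from modest evidence on coats, and blankets may behave differently. I'll run plain garden soil as a blank, log the tests separately and ask whether any paper-only dog has been bleeding.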